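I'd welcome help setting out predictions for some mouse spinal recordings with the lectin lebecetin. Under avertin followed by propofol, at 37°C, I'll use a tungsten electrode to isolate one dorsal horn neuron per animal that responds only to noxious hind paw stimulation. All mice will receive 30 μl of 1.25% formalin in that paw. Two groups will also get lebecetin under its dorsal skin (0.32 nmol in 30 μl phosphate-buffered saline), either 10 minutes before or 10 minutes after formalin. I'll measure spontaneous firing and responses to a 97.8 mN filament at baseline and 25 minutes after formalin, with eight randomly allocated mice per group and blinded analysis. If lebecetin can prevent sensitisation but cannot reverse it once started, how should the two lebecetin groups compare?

Let's draw the timeline with formalin at zero. We expect an immediate burst of firing, a lull, and then a second phase that is well under way at 25 minutes. Lebecetin given at minus 10 is present before any of this. At plus 10, it arrives after the initial barrage has begun to sensitise the pathway, although the second phase is still developing.

Now we ask what else differs. Both groups receive the same needle and the same 30 μl, but the order means that these need not cancel. Fluid given beforehand could dilute the formalin, whereas fluid given afterwards cannot undo its first action, and that would mimic prevention. Even complete mixing with no absorption would only halve the concentration to about 0.6%, which is still noxious, and actual mixing should be less. We might see some attenuation from this, but it is unlikely to abolish sensitisation.

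The later injection also disturbs an inflamed paw just 15 minutes before we measure. That could raise firing, but a needle-evoked discharge should be brief and small beside the continuing formalin drive. Both effects could widen the predicted gap somewhat, and neither should reverse it.

Finally, we should allow that treatment at plus 10 could prevent sensitisation that has yet to develop. That would narrow the gap, but erasing it would require the first ten minutes to contribute almost nothing, which is unlikely given the strength of that barrage.

So we predict lower spontaneous firing and smaller filament responses in the pretreated group, staying near baseline if prevention is complete. The post-treated group should show rises in both, close to formalin alone or somewhat below it. Saline injections at the matching times would tell us how much of a modest gap belongs to lebecetin itself, but the expected ordering stands.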